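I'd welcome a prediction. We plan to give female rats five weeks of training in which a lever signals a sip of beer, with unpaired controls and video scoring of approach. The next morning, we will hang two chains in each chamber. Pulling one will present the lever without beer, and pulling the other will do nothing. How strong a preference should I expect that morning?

You would be taking your measurement at the very start of a new skill. Animals facing unfamiliar objects may handle them regardless of consequence, and may need time to discover which does what. An outcome worth working for can therefore leave little trace at first.

Your rats might tug both chains about equally, making the beer cue seem worthless. I can't give you an effect size, and for chains and beer this is only a suspicion. It comes from nose-poke tests with ethanol cues, where preference can surface only somewhere in sessions two to four, and may be limited to sign-trackers, the rats that engage the lever. Whether exploration causes that lag is unknown, and it can persist after brief habituation. Nor does every laboratory see one: food cues commonly succeed in a single session.

Find your own time course with about four daily tests, all without beer. Use the training videos to identify sign-trackers first, and plan a comparison with the other paired rats. For each day, calculate active minus inactive pulls in the paired group and subtract the corresponding unpaired difference. Analyse the days together, correct your planned comparisons, and inspect both chains throughout, since any preference may be temporary.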